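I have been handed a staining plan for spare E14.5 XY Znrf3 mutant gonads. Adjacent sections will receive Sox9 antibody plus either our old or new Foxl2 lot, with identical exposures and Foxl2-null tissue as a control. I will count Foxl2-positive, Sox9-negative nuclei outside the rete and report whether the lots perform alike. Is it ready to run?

This resembles counts in which a marker stands in for a cell type. Those go wrong when unexpected cells share the marker and are given the wrong name, much as a supposed brown-fat gene-deletion line also acts in the brain's choroid plexus. In these gonads, feminised supporting-like cells apparently extend beyond the rete and inflate granulosa counts, which therefore need Pax8 staining and transcriptome confirmation.

But that error requires an inference about identity, and I am making none. I only need to know whether two lots detect Foxl2 equally. A supporting-like nucleus containing the protein is as valid a target as a granulosa nucleus. The plan is ready, so I will stain both sets together, compare counts and background, and accept the new lot if they agree.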